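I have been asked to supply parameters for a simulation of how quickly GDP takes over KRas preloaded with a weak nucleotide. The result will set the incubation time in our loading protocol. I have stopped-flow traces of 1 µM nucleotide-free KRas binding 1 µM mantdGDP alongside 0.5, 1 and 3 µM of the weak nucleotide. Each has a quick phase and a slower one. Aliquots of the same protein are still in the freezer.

Most people would fit two binding reactions and paste the constants into the simulation. That assumes the entire slow phase comes from nucleotide release. Yet empty KRas can be slow by itself, as though roughly a quarter must convert before binding. Ignoring this should inflate the competitor's on-rate and, if conversion is slower than replacement, depress its off-rate. My predicted incubation would then be wrong. The state is only inferred from fitting, so I need to test our material.

1. Before anything else, I will thaw an aliquot and record 1 µM protein with 1 µM probe alone, matching the millimolar Mg²⁺ and the longest existing trace.

2. I will fit that control by numerically integrating one-step binding and look for a rise beyond its hyperbolic tail. A good double-exponential fit would tell me nothing at equal concentrations.

3. My model will contain R + M ⇌ RM for probe and R + C ⇌ RC for competitor. If the control has the extra rise, I will add N ⇌ R, with forward rate ka and reverse rate kb.

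4. In that case, protein starts with f = ka/(ka + kb) as competent R and the remainder as non-binding N. My starting guesses are f = 0.75 and on-rates of 5 µM⁻¹ s⁻¹, all free to vary. I will hold the probe's off-rate at 10⁻⁴ s⁻¹, since these data cannot determine it.

5. I will fit everything with shared constants and signal = offset + scale × [RM], requiring the control to fit too. The competitor's Kd is then koff/kon.

6. I will also run GDP as competitor. It lowers the plateau and barely leaves, so any surviving slow phase cannot be replacement. Our weak nucleotide should hardly change the plateau.

If conversion and replacement have similar rates, I will displace prebound competitor with saturating probe to confirm its off-rate before running the simulation.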